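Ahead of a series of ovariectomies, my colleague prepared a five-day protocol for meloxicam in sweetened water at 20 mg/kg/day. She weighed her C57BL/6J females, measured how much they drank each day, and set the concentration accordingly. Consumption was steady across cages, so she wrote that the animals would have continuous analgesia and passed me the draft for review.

I advised changing the drug or route with our veterinarian, because a correct daily total does not ensure continuous cover. Mice drink mostly at night, and their meloxicam levels halve about every 2.3 hours. Six hours without drinking leaves 0.5^(6 ÷ 2.3), or 16%, so expect levels below the estimated therapeutic range later in the day. That range comes from other species, leaving the effect on pain uncertain. However, her regimen can also damage the gut and make mice seriously ill, especially females, so increasing the concentration would be unsafe.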